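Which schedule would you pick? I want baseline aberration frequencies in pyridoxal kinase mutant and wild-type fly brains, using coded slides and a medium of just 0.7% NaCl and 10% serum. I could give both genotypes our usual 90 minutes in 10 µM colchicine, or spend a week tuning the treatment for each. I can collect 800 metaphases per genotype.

Spontaneous breaks are uncommon enough to raise doubts about sample size, but 800 metaphases is ample for a roughly tenfold difference. Separate tuning earns its keep when a genotype changes the response to a preparative drug, because a shared protocol then treats the groups equally only on paper.

This mutant can do that. After incubation in 1% glucose, about 40% of its mitotic cells retain spindles in colchicine, and 1.7 mM tyrosine is added to halve the problem. However, the resistance needs added sugar, and your medium has none. Under your conditions both genotypes lose their spindles.

Take the shared schedule, with no supplement. Give the usual 90 minutes, swell and fix, and score at least eight brains per genotype. Express each brain's result as aberrations per 100 metaphases, expecting around 6 in the mutant and 0.5 in wild type.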